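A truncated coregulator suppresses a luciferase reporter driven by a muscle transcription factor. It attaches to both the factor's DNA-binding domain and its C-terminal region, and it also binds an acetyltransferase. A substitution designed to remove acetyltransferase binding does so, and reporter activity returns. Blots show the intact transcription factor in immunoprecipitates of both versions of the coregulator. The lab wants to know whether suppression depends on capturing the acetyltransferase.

Test the mutant's two contacts with the transcription factor separately before assigning a mechanism. The reason follows from how a band arises.

Call the contacts A and B. A band appears when enough complex survives washing. If either contact can hold the complex, three states give a band: both intact, only A intact, and only B intact. The acetyltransferase interpretation needs the first state, but the blot cannot distinguish it from the others.

Deleting the factor's B region makes the band depend on A, and deleting its A region makes the band depend on B. You therefore need six pull-downs, pairing wild-type and mutant coregulator with the intact factor and each deletion. Keep the coregulator construct used in the reporter assay, because a mutation's selectivity can change between fragments. A deletion is informative only if wild type binds it.

If the mutant retains both contacts, the acetyltransferase interpretation is supported. If it loses one, two interactions disappeared together, and suppression may require either or both. These qualitative blots establish neither affinity nor direct contact.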